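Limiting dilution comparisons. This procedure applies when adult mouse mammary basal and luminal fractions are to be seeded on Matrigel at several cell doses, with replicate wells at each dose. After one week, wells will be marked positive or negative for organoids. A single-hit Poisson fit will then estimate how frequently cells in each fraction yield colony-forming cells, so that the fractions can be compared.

Each fitted frequency comes from the proportion of wells called negative. In single-cell cultures, inspection misses about half the CD61+ luminal wells containing colony-forming cells, but few basal ones. Multi-cell wells need their own check.

1. Score pilot wells across doses in both fractions, because misses can differ between populations.
2. Replate each separately, including blanks, because appearance cannot exclude colony-forming cells.
3. Report output separately, because frequency doesn't measure productivity.
4. Fit both readouts to expose any bias. If they agree closely, keep inspecting. If misses change the comparison, use replating.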